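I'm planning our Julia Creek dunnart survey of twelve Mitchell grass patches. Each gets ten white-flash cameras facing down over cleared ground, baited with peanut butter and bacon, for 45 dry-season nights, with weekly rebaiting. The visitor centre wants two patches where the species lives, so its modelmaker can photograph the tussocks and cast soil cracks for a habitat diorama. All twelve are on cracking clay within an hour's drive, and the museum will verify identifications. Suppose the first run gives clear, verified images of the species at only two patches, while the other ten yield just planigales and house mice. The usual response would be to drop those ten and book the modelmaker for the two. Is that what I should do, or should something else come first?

The tempting objection is that ten blank patches may still hold dunnarts, so let's see how much that matters. Each patch gets 450 camera nights. If we assume one detection per 100 camera nights where the species lives, we miss an occupied patch about 1% of the time, but at one per 1,000 we miss it about 64% of the time. Nothing rules out the lower rate, and the planigales and mice show only that the cameras can record small mammals. We therefore can't call those patches empty. Yet the visitor centre needs two occupied patches, and even if all ten others were occupied, our two would still qualify. Another 45 nights would buy us only more choice.

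What could change the decision is a fault in the positives. Stripe-faced dunnarts can share this country and cause confusion, but we have clear images verified by the museum. Could the bait have drawn animals from some quite different habitat? Its pull is probably local, and a dunnart's movements typically span hundreds of metres, so an animal might cross a patch boundary. But we would have recorded it in Mitchell grass on cracking clay, which is its known habitat. A diorama doesn't need proof of breeding or high density.

We might also wonder whether our clearing spoils what the modelmaker wants to copy. Assuming a square metre per camera, we disturb ten square metres, a thousandth of even a one hectare patch. Weekly rebaiting adds some trampling, but ten times that area would still leave 99% intact. Access gives us no reason to look further either, since every patch is within an hour's drive.

Waiting, on the other hand, has a cost. A second run takes more than six weeks, and the cracks we want to cast close when rain swells the clay.

So we can be confident in the usual response. Drop the ten from the diorama search and book the modelmaker for the two confirmed patches while the ground is still dry.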